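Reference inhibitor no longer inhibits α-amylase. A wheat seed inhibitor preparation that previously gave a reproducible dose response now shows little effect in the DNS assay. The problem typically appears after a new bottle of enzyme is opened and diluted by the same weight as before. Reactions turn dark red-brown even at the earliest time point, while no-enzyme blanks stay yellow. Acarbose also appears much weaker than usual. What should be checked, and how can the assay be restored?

The most likely cause is too much enzyme activity in the assay. Amylase lots differ considerably in units per milligram, so the same weight can deliver a much larger dose. The starch is then largely consumed before the first reading, and even a partly inhibited reaction reaches the same dark endpoint. Yellow blanks argue against bad starch or DNS, and weak acarbose points away from the wheat preparation.

1. Compare the old and new labels for activity per milligram, unit definition and source. Check whether activity is quoted per milligram of solid or of protein. Source matters because Bacillus and fungal amylases respond poorly to wheat inhibitors, whatever the dilution.

2. Run a blank with enzyme added after the DNS. Some powders contain lactose or another reducing sugar, which a no-enzyme blank will miss. If this blank is dark, desalt the enzyme or buy a sugar-free grade.

3. Test enzyme dilutions from 1:3 to 1:1,000 of the current working solution, stopping reactions at 0, 3, 5 and 10 minutes. For mammalian amylase, typical conditions are 20 mM phosphate at pH 6.9, 6.7 mM NaCl and 0.5% final starch. Adding 0.1 mg/mL BSA helps stabilize dilute enzyme.

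4. Choose a dilution at which color rises linearly with time and halving the enzyme halves the rate. Aim for an uninhibited A540 of about 0.5 to 1.0, within the maltose standard curve. Diluting the finished color will not rescue a reaction that has run out of starch.

5. Repeat both dose responses, preincubating enzyme and inhibitor for 20 to 30 minutes before adding starch. Recovery of both confirms the diagnosis. If only acarbose recovers, recheck the enzyme source and try a fresh inhibitor aliquot. If neither does, compare with the old lot or rebuy the original product.

From then on, match each new bottle to the old by measured activity, since the apparent IC50 of a tight-binding inhibitor shifts with enzyme concentration.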